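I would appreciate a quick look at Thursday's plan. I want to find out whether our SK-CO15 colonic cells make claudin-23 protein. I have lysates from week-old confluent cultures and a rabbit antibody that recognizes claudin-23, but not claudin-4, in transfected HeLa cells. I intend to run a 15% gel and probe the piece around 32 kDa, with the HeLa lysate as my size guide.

That piece could miss your protein. Endogenous claudin-23 can appear around 130 kDa, probably because it stays oligomerized in SDS, even when the HeLa version runs at 32 kDa.

Switch to a gradient gel spanning 15 to 250 kDa and probe the full membrane. Add SK-CO15 lysates from two separate knockdowns and a non-silencing control, all equally confluent. Assign claudin-23 to whatever fades in both knockdowns, and use HeLa only to show antibody recognition. The high position rests on one line and one antibody, so these lanes must establish yours.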